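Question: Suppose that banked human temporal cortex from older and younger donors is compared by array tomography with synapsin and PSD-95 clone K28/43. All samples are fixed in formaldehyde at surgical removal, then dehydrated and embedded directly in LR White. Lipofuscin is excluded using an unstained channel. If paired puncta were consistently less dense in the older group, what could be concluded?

Model answer: Age pigment is the obvious concern, but it is already excluded from the counts. The design also infers abundance from one PSD-95 epitope, and a site that is obstructed in one group can imitate a loss of protein. The receptor Siglec-1, for instance, is undercounted by one antibody when it is bound to sugars on its own cell.

Banked human brain brings this to mind because K28/43 almost wholly fails in embedded autopsy cortex, possibly through epitope masking or alteration, and siblings such as K28/77 are then needed. That failure concerns autopsy tissue, however. Both groups here are fixed at surgery and processed without osmium, conditions in which K28/43 works well.

The counts can therefore be read normally. Taking donors as the replicates, and once a second clone reproduces the drop as a routine check, conclude that the older patients have a lower density of PSD-95-positive synapses in the sampled cortex.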